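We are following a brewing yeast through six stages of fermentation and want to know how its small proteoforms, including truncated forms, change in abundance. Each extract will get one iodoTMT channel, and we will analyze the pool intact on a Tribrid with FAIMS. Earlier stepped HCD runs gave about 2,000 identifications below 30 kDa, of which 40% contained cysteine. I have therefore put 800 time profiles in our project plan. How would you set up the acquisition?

Lower that target first, because it assumes that every tagged proteoform yields six reporters. Intact proteins need much harder collisions to shed reporters than to produce sequence fragments. Stepped HCD at 30/40/50% might leave you only 200 to 240 complete profiles, however good their ratios look.

1. Give every precursor two MS2 scans, one with CID at 25% normalized energy for its identity and one with HCD at 80% for its reporters. This is the essential change, although it costs about 30% of identifications.
2. Budget with quantified count = identifications × cysteine-containing fraction × reporter completeness. For you, that is 1,400 × 0.4 × 0.6, or roughly 340 profiles.
3. Step the FAIMS compensation voltages. This can raise the yield severalfold over running without FAIMS, and it reduces ratio compression. More negative voltages favor smaller proteoforms.
4. Isolate with a 2 m/z window. Going wider admits more interference, while going much narrower loses quantifications with little benefit.
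5. Use FLASHDeconv to combine reporter intensities from all scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including unidentified scans.
6. Report only cysteine-containing proteoforms with all six channels. Reporters on a cysteine-free form point to co-isolation.
7. If you need more depth, fractionate after pooling. Doubling the count may take seven or eight times the instrument time.

Before promising a number, run a pilot, count the share of cysteine-containing identifications with six reporters, and put it in place of 0.6. Test compression separately by mixing a proteome labeled at known ratios with a different proteome labeled equally in every channel.

These estimates come mostly from bacterial material on a single instrument, and few energy combinations have been explored. Treat them as starting values for yeast, and tune for the number of complete profiles.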